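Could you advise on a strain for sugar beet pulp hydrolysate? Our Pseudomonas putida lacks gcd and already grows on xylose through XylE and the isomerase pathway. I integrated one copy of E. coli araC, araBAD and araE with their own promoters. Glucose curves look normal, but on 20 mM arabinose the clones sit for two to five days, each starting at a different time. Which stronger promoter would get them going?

Try removing araE first. In xylose-utilizing P. taiwanensis carrying XylE, even one natively regulated copy impairs arabinose growth, while araCBAD alone works well. Your scattered starts suggest mutants escaping a harmful gene, which stronger expression could make worse.

Retest colonies from independent late cultures and sequence the fast growers' cassettes. Repeated stops or frameshifts identify the gene to drop. Rebuild without it in the unevolved parent, and accept the explanation if both lag and rate match those isolates. Results differ between labs, so run your original construct alongside.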